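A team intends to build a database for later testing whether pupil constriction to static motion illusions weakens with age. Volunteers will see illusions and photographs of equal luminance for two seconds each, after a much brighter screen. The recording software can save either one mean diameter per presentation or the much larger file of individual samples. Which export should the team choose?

Let x(t) be diameter minus its mean over the last 500 ms of fixation. For a presentation of length T, the average is

M = (P − N) / T,

where P is the area of the trace above zero and N is the area below it. Many different traces share one M.

With such displays, illusions make the pupil constrict early and then widen. A deep dip with strong recovery can therefore give the same M as a shallow dip with weak recovery. An age difference in M could come from either phase, whatever causes the dip. Averaging only after one second leaves most of the dip out.

To measure the fall itself, fit a line to the early samples:

slope = Σ(t − mean t)(x − mean x) / Σ(t − mean t)².

A negative value shows constriction. Start with 400 to 650 ms, and fix the window using pilot traces across the age range. Plot from onset and report this slope with prespecified late and whole-period means. Any claim about motion perception would also need matched non-illusory controls.

The slope cannot be recovered from M, so export the individual samples, including fixation.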